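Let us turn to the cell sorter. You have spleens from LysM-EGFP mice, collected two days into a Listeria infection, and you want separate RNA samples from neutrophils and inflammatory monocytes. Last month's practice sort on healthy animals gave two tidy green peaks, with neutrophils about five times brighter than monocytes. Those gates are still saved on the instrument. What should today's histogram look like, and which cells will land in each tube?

Expect largely overlapping peaks, so the saved gates will collect mixtures. EGFP reports lysozyme promoter activity, which can change with activation and maturity, and in established splenic Listeria infection these two populations become similarly bright. Sort CD11b-positive cells by antibody staining instead. Take Ly6G-positive, Ly6C-intermediate cells as neutrophils and Ly6G-negative, Ly6C-high cells as monocytes. Evidence on the timing and extent of the overlap is thin, so overlay their green histograms yourself. Brightness identifies a cell only under conditions where you have checked it against independent markers.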